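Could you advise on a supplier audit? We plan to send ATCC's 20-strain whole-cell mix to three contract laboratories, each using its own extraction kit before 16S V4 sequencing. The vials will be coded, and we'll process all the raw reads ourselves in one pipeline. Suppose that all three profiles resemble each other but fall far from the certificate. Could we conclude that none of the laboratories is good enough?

Differences in the laboratories' software would ordinarily be the first concern, but your single pipeline removes them.

Notice, though, that all the candidates receive the same test item. When separate procedures go wrong together, whatever they have in common comes under suspicion, including the item itself.

Yours can give more than 30% *Bacillus* where 6% is expected, for unknown reasons, with methods that handle other material well. You might therefore reject three competent laboratories.

A whole-cell mock can miss its certificate for reasons peculiar to that product, so your conclusion wouldn't follow. Send each laboratory a second manufacturer's whole-cell mock too, request duplicate extractions of both, and enclose a matching DNA standard. Allow roughly threefold error for cells and 1.5-fold for DNA. If everything fails, inspect the shared steps, including your pipeline. If everyone recovers the second mock and severely distorts ATCC's alike, record the anomaly and score the laboratories on the second.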